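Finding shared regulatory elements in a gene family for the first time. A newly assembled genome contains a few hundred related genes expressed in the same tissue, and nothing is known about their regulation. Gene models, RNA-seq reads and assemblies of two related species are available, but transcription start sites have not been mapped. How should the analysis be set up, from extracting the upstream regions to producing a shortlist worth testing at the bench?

I'd compare the family's promoters with control promoters using STREME, then shortlist by position and conservation.

- Fix the gene models first. Align the reads with STAR or HISAT2, assemble with StringTie and inspect the 5′ ends, since missed noncoding exons put you in the wrong place. Drop pseudogenes.
- Extract 1 kb upstream of the estimated starts, respecting strand and stopping at neighbouring genes. Where coverage is poor, use the start codon and flag those genes.
- Mask repeats and keep one representative of promoters above roughly 80% identity, because recent duplicates make shared ancestry look like enrichment.
- Choose a thousand or more controls from outside the family, matched for GC and length and extracted identically. If the family's promoters are unusually A/T rich, also search against all the species' promoters and pool the candidates, because a matched background can hide real motifs that share the bias.
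- Search widths 6 to 15 in both the full region and the nearest 300 bp. Hold back some subfamilies to confirm the hits.
- Map sites with FIMO, look for consistent positions and check enrichment in the two relatives. Compare counts with dinucleotide-preserving shuffles to catch hits due to composition alone. Tomtom can suggest binding factors.

Take forward three to five motifs that span subfamilies and recur across species. If none emerges, analyse subfamilies separately and include first introns. At the bench, confirm a few start sites by 5′ RACE, then compare intact and motif-mutated reporters.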